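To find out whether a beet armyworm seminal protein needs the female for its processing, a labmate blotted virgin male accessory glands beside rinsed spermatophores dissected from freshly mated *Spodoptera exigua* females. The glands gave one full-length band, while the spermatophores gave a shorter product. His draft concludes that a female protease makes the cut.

Those spermatophores contacted both sexes' secretions, so either could have supplied the protease. He should gently separate pairs five minutes into copulation and keep each male alive, because the male goes on to complete his spermatophore outside the female. He should collect it once complete, snap-freeze it, extract with protease inhibitors and repeat the blot. Cleavage can still occur in such spermatophores, and it points to the male's own proteases. Brief coupling could leave female traces, so he should include natural spermatophores and virgin tracts of both sexes as checks.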